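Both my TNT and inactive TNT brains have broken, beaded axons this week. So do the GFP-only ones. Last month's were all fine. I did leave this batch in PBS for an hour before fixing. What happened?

The hour in PBS almost certainly did it. Unfixed axons bead and break as the tissue deteriorates, and damage in the GFP-only brains points to handling rather than TNT.

Next time, dissect in cold saline or Schneider's medium and get each brain into fresh 4% PFA within about ten minutes. Fix for 20 to 25 minutes at room temperature, working in small batches with the genotypes interleaved. If you need to pause, do it after fixing and washing.

If promptly fixed brains still bead, replace the PFA and PBS, since old fixative or wrongly diluted buffer can look similar, and check that you aren't stretching or squashing them. Leave this batch out of your morphology counts, but there's no need to rebuild the crosses.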